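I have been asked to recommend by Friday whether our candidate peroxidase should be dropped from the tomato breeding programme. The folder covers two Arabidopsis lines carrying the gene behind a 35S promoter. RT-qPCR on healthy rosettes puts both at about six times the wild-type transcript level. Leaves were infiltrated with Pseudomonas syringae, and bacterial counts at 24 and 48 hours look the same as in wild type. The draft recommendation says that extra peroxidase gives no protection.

A folder like this comes from two separate jobs: someone measures expression while choosing lines, and someone later infects different leaves. My recommendation depends on whether those later leaves contained extra peroxidase, which nobody measured.

Within about a day of Pseudomonas infiltration, 35S output may drop, stay level or climb. Labs get different results for unknown reasons, and the evidence for a drop is thin, so I have to test our construct. Infection could also induce the native peroxidase until wild type catches up in transcript.

I will request one repeat.

1. We will grow wild type and both lines, with an untreated baseline and mock-infiltrated leaves for every harvest.
2. We will collect the infiltrated leaves at 24 and 48 hours, splitting the tissue between bacterial counts and expression assays. I will add an 18-hour harvest, without assuming that earlier hours are unaffected.
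3. We will measure transcript and protein, since synthesis and turnover could both change. The primers and antibody must detect native and transgenic products together. Our references must be shown to stay stable during infection, and another 35S product will not serve.
4. For each line and time, I will calculate retention as infected transgenic divided by mock transgenic.
5. I will calculate overexpression as infected transgenic divided by infected wild type. The decision rests mainly on this ratio, because those are the leaves whose bacterial counts we compare.

If both lines keep a clear protein excess and still support normal bacterial growth, dropping the candidate is defensible for the conditions tested. If the excess disappears, the unchanged counts may simply reflect too little extra protein, and the gene has not had a fair test.

On Friday I will recommend keeping the candidate on hold until we have those ratios.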